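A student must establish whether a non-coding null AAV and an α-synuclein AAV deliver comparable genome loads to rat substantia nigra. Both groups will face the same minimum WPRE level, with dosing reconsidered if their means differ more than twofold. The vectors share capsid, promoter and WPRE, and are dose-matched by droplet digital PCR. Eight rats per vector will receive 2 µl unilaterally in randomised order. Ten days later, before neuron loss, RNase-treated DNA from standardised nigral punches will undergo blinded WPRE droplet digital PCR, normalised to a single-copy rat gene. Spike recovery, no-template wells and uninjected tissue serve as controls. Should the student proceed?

The quantity at stake is vector genomes per amount of nigral tissue, and both vectors carry WPRE, so one assay measures the same target in each. Does it matter that the null vector makes no protein? It could if the readout were RNA, because coding and non-coding transcripts may differ in stability. Here the template is RNase-treated DNA, so expression differences do not enter the count, and a common minimum level is fair.

Could α-synuclein toxicity distort the comparison? Dying neurons would take their vector genomes with them and make equal delivery look unequal. Sampling at ten days, before neuron loss, removes that concern.

The early time point does mean that some measured DNA may still be inside capsids or outside neurons. However, the shared capsid and matched doses give little reason to expect that fraction to differ greatly between groups. It would limit a claim about functional transduction, but the student is asking only about delivered load.

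What about technical variation? Matching doses by droplet digital PCR avoids dependence on standard curves. Standardised punches limit dilution by surrounding tissue, and the single-copy gene corrects for DNA input. Spike recovery would expose losses or inhibition, while no-template wells and uninjected tissue would expose contamination or background. Randomised order and blinding keep surgical drift and analyst judgement from favouring either vector.

That leaves the scatter inherent in injecting a small, deep structure. Eight rats per vector would be too few to establish near-identical loads, but the decision concerns a difference greater than twofold, for which this is a reasonable group size. The minimum level also identifies poor deliveries by the same rule in both groups, and the response to a mismatch has been settled in advance. A preliminary pilot would merely repeat this experiment with fewer animals.

The measurement fits the question, and the plausible sources of bias are already controlled. The student should proceed as planned.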